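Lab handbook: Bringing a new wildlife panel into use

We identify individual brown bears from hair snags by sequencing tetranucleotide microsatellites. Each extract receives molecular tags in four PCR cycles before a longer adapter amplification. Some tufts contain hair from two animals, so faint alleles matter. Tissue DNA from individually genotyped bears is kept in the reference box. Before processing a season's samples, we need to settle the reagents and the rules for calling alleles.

1. Shortlist tagging polymerases, including Phusion Hot Start II. Do not rank them by fidelity or processivity, which are unreliable guides to slippage. SuperFi II also proofreads and has a DNA-binding domain, yet it can stutter about twice as much.
2. Tag the same reference extracts with every candidate, and use a single adapter enzyme. Tagging comes first because its four cycles can shape even raw stutter more than the later amplification does.
3. Record the on-target read fraction, because scarce enzyme and primers suit some polymerases badly.
4. Express one-repeat losses, one-repeat gains and remaining errors as separate fractions of each locus's assigned reads. This keeps slippage distinct from substitutions.
5. Repeat the calculation after consensus, with a minimum of three reads per family. Expect lower values but a similar ratio between enzymes, since descendants inherit early mistakes.
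6. Select the cleanest enzyme with adequate yield, and then tune the adapter step. The expected ranking has a narrow basis and may differ for bear loci.
7. Measure calling thresholds anew for each enzyme or lot, or extra stutter may be mistaken for a second bear.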